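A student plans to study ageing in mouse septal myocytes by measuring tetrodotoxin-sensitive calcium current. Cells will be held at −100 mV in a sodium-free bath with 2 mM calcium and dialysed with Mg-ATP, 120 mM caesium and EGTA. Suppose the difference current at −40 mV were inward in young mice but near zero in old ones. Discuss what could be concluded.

**Model answer.** Both groups share a concentrated auxiliary ingredient whose innocence is never tested. Minor effects grow with dose, so such ingredients can contribute heavily to a measurement. Sorbitol, for example, is used to set osmolarity around lymph vessels, yet itself slows their pumping, possibly by being metabolised.

Here the ingredient is caesium, and its particular weakness is slight permeation of sodium channels. The subtraction reports calcium moving in plus caesium moving out. Zero could mean that these balance, so concluding that ageing abolishes calcium entry would be unjustified.

Only a change in net current would be established, because caesium efflux is blocked by tetrodotoxin too and can fully hide a surviving calcium current. The student should record both ages with 150 mM impermeant N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA inside, adjusted to pH 7.3 with HCl. Difference currents from −90 to −25 mV should then be divided by capacitance and inspected cell by cell before the ages are compared.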